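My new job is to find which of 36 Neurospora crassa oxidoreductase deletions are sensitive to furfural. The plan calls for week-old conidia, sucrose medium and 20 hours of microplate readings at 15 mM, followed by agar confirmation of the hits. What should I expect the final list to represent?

The second test sees only what the first lets through. An arrangement like that can remove mistaken hits, but can never recover missed ones.

I should therefore expect a list that may be too short. Deletions in this fungus can be sensitive on furfural agar and look normal in liquid, for reasons unknown, and there are too few examples to say how often. Our dose is also mild, costing wild type only about a tenth of its growth. I could end up calling a protective enzyme dispensable.

I won't drop anything on absorbance alone. All 36 will go into both formats with wild type, at 0, 30 and 60 mM if calibration supports those doses. I'll measure triplicate colonies over several days, allowing for a 40-hour stall at the top dose, and score lag and extension separately. Reproducible sensitivity in either format keeps a strain in, and germination counts at four and six hours will follow.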